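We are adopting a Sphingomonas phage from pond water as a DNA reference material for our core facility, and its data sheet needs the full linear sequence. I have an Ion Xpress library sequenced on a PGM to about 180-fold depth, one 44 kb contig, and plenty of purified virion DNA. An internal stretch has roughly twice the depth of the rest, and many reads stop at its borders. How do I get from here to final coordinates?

That stretch is probably a direct terminal repeat whose two copies collapsed during assembly. Use your reads to find candidate ends, then fix them on the virion DNA.

1. Check that reads bridge the contig ends. If so, the assembly is circular and its present start is arbitrary.

2. At every base, divide mean depth over the next 100 bp by that over the previous 100 bp. Look for a local maximum above 1.8 followed by a minimum below 1/1.8. At each, one window must exceed 1.8 times the genome's mean depth.

3. Count read edges per position and choose the strongest peak near each boundary.

4. Keep both candidates provisional, however clean they look. This matters most. When terminal DNA is underrepresented, the peak and depth step move inward together, and repeating the preparation can reproduce the error. With your kit, one candidate can be accurate while the other sits about 75 bp inside the real end.

5. Design an outward-facing primer within the repeat, 150–250 bp from each candidate. Sanger-sequence the virion DNA directly, reading well beyond both predictions.

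6. In each trace, locate the point where the signal roughly halves and an untemplated A appears. One repeat copy ends there while the other continues. The base before that A is the terminus.

7. Recalculate the repeat length as right coordinate minus left coordinate plus one, and write the linear genome with a copy at each end.

If a draft sheet must go out first, label both ends approximate and possibly about 75 bp further out, with the repeat length a likely minimum. The evidence behind that distance is narrow and the cause unknown, so it is neither a correction nor a bound. Do not quote peak width as uncertainty. A close relative's verified ends can flag a shortfall while you await your traces.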